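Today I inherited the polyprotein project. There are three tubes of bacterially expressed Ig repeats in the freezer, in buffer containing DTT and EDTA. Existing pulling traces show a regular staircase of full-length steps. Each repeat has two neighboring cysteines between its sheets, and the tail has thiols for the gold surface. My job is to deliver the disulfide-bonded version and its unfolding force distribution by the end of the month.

My first thought is to remove the DTT and let air or peroxide do the work. But these cysteines are inside the fold, where even days of peroxide may leave most of them reduced. Waiting longer is a poor bet, so I need a catalyst.

I will desalt away both DTT and EDTA, since the latter would capture the catalyst, then add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%. One portion will spend the night in the cold room and one on the bench.

That will oxidize the tail too. I can recover it with 20 mM TCEP, on ice for 30–60 minutes, because well-buried bonds should be sheltered. Then comes the sizing column, where EDTA can return.

How will I know it worked? I will count shortened steps as a share of all unfolding steps, with untreated protein as my reference. Reduced domains may be stronger, so gentle pulls would flatter my yield. Experience beyond titin is thin, and I also want an intact mass and an aggregation check for oxidative damage.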